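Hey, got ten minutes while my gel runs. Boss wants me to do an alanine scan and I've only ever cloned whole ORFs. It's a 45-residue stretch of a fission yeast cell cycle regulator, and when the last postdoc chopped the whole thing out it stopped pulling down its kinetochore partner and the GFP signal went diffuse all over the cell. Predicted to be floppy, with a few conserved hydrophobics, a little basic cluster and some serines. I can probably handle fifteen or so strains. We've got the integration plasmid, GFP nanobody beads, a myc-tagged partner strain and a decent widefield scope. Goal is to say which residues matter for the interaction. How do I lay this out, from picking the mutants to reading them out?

I'd make nine five-residue alanine blocks, plus wild type, the deletion, and the deletion with an SV40 NLS, since losing that basic cluster may simply block nuclear import. Save three strains for single mutants within hits, conserved hydrophobics first.

Order synthetic fragments, Gibson them into your GFP plasmid, sequence, and integrate single copies at one locus in the myc strain. Keep an untagged wild-type copy if it's essential.

Image two isolates each, then co-IP with phosphatase inhibitors and a no-GFP control, normalizing myc to recovered GFP. Synchronize if binding is mitotic.

Well-expressed, nuclear mutants that lose binding are your candidate contacts. Retest any that lose nuclear enrichment with the added NLS, but rescue won't prove an import-only role, since SV40 might replace a basic binding patch. If a hit covers a K(K/R)X(K/R) motif, spend two spare strains changing only X, which import usually tolerates, to alanine and something milder, without SV40. Staying nuclear while losing the partner implicates the motif in binding. Confirm hits with recombinant pulldowns.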